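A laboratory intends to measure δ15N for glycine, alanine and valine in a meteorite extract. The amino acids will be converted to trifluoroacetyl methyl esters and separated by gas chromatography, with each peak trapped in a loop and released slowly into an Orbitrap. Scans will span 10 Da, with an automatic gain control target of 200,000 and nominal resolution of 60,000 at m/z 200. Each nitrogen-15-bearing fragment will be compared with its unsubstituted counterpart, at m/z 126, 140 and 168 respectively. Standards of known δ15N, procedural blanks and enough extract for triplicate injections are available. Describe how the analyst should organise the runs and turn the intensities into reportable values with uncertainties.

Each nitrogen-15 fragment shares its nominal mass with a more abundant carbon-13 fragment, only 6.3 mDa heavier. Distinguishing them requires a resolving power of roughly 20,000 at m/z 127 and 27,000 at m/z 169. Orbitrap resolution rises towards lower mass, giving about 75,000 and 65,000 there, so the peaks will be adequately separated. Each fragment contains the amino acid's only nitrogen, and derivatisation adds none, so its ratio represents the whole compound.

The analyst should run procedural blanks first, then bracket each of the three sample injections with identically derivatised standards at similar signal intensity. Trapping times, scan windows and gain control should stay constant for each compound, with solvent injections to check carryover.

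For each injection, convert signal-to-noise values to ion counts, sum them across the released peak using consistent scan criteria, and calculate R as the nitrogen-15 count divided by the unsubstituted count. Interpolate the bracketing standards' ratio to the sample's run time, then calculate:

δ15N(sample) = [(Rsample/Rstandard) × (1 + δ15N(standard)/1000) − 1] × 1000.

Any appreciable blank should be corrected by mass balance.

Relative counting error is approximately 1/√N, where N is the nitrogen-15 ion count, so a million such ions give about 1‰. Compare replicate scatter with this limit. Report each triplicate mean in per mil against atmospheric N2, combining its standard error in quadrature with the uncertainties from standard measurements, assigned standard values and any blank correction.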